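The bacterial gene hutA switches on when iron is scarce. Yet it also rises in well-fed Vibrio cells lacking efflux pumps, because an envelope stress response controls it too. Other iron-regulated genes stay flat. The general point is that an intervention can alter the production of a signal without altering what it supposedly measures.

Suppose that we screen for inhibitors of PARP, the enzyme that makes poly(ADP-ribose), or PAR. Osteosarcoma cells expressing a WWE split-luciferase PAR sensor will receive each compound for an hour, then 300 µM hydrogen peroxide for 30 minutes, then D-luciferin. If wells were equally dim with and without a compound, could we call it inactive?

The stimulus acts on the cells that must also generate the reading, so it may move that reading by a second route.

| Part | Bacteria | Screen |
|---|---|---|
| Intervention | Pump loss | Peroxide |
| Quantity sought | Iron shortage | PAR |
| Signal | hutA expression | Light |
| Second route | Envelope stress | Possibly oxidative interference with luciferase |
| Error | Too high | Too low |

The mechanisms differ, and the downward error is a particular fact about this sensor. With the control wells already suppressed, a real inhibitor could go unnoticed, so the compound cannot be called inactive.

The useful peroxide range at 30 minutes is only about 12.5 to 50 µM. Hundreds of micromolar can make a functioning sensor appear unresponsive. Run the screen at 25 µM, first confirming that peroxide raises the signal and a known PARP inhibitor lowers it. Give the same treatments to a matched line with the nonbinding WWE mutation R163A, normalising each line to its vehicle. Score inhibition only when a compound lowers the sensor's signal and leaves the mutant's unchanged.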